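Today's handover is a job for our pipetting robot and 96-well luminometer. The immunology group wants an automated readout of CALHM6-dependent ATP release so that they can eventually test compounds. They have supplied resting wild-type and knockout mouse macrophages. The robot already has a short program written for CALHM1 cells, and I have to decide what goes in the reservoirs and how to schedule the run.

The usual program would wash the cells, add EDTA and sample within minutes, but that yields no detectable CALHM6-dependent ATP even when the protein is plentiful. The channel is probably still intracellular, awaiting recruitment to the surface.

My schedule therefore needs a three-hour hold at 37°C in normal culture medium, with calcium and magnesium left in. At time zero, the robot will dispense poly(I:C) to 50 µg/ml, LPS to 100 ng/ml and ARL 67156 to 1 mM. Unstimulated columns receive ARL 67156 alone. This inhibitor protects the slowly accumulating ATP, and I must disable every aspiration step until sampling.

Scaling by area suggests 50,000 cells per well, kept equal across genotypes because contact may matter. Supernatants go into luciferase reagent beside nanomolar standards made in the same medium. The script will report (stimulated − unstimulated wild type) − (stimulated − unstimulated knockout).

I expect only a nanomolar signal, and these settings are not proven optima. Before adding compounds, I will check spiked ATP recovery and use LDH to see whether dispensing damages cells.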